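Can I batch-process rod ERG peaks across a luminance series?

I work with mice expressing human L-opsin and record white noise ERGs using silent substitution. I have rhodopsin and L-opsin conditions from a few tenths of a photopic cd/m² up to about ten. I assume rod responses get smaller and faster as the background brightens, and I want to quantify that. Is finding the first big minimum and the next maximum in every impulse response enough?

Add a sorting step first, because the waveform can change sign. Dim backgrounds give a trough around 32 ms and a peak around 60 ms. From roughly 2.5 to 10 cd/m², you may instead get a peak around 15 ms and a trough around 40 ms. This resembles an upside-down cone response, with almost the same amplitude. Your minimum finder would return believable numbers for the wrong component.

Compute the impulse responses against pigment excitation, since an LED reference can itself reverse the sign. Overlay each rhodopsin result on identically processed steady-background noise, your dimmest rod response and the negated L-opsin response for that luminance. Score similarity with r, as r² cannot distinguish a match from a mirror image.

Batch-measure only the rod-shaped levels. Give inverted levels their own plot, without flipping them or putting zeros in the rod curves.

Inversion alone doesn't establish a calibration fault, although its cause is unsettled. Experience is mixed across labs, so look for the changeover yourself and check repeat agreement near it.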